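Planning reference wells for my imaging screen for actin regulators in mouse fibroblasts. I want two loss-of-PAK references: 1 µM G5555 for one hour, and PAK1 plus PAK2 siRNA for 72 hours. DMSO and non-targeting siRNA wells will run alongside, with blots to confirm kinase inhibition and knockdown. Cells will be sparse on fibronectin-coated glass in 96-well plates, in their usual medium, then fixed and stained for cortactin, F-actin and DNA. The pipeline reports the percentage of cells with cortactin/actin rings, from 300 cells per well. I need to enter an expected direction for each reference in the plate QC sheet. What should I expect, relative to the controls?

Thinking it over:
My instinct is to enter a decrease for both, because PAK acts downstream of Rac and helps build dorsal ruffles and podosome-like structures. But a decrease needs rings to start with. These fibroblasts will sit in their usual medium, with no PDGF pulse or activated Src, so I expect few positive controls cells. At a baseline of a percent or two, 300 cells give only a handful of rings, and a fall would vanish into counting noise.

Then I have to ask whether the two treatments really remove the same thing. G5555 occupies the ATP site and leaves the protein in place, still able to bind Rac, Cdc42, Nck and the PIX–GIT complex. Some of PAK's ability to organize actin comes from that scaffolding, while its kinase activity promotes turnover. Autophosphorylation loosens its hold on PIX and Nck, and phosphorylation of cortactin can weaken actin binding. Inhibited PAK could therefore linger at adhesions and membranes, assembling structures that it can no longer release, though results on such a gain of function differ between labs. Sparse cells on fibronectin would provide plenty of such sites. Knockdown removes the scaffold too, so it should not produce that accumulation.

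Timing pushes the same way. An hour is ample for actin structures to build up, whereas three days allows cells to adapt. Residual protein or PAK3 could soften the knockdown further, but neither gives me a reason to predict more rings. My blots will establish that each treatment worked, though both could look perfect while the images disagree.

I will enter an increase for G5555 relative to DMSO, and no increase for PAK1 plus PAK2 siRNA relative to non-targeting siRNA, meaning unchanged or slightly lower. I am reasonably confident about the knockdown and only moderately so about the inhibitor, since trapped complexes might not organize into rings in this line. For that reason, both entries will stay provisional on the first plate, and will become pass or fail criteria only once that plate has shown the directions.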